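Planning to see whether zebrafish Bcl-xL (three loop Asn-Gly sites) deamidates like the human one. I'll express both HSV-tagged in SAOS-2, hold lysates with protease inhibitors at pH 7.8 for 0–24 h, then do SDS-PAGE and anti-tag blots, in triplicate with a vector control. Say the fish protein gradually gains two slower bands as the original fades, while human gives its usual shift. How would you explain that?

Let's start with what the sequence lets us expect. Asn-Gly in a flexible loop is the most deamidation-prone arrangement, because glycine leaves the backbone nitrogen free to attack the asparagine side chain. The resulting succinimide opens to Asp or isoAsp. Each event adds only about one dalton, but in Bcl-xL the change slows migration on SDS gels. Mild alkalinity speeds this chemistry, and appreciable conversion over a day is plausible, particularly in a warm incubation.

Now, could hours in crude lysate produce those bands another way? Proteolysis would generally give faster bands, and we have inhibitors present. Phosphorylation can slow Bcl-xL, but it would have to keep converting the protein while the diluted ATP runs down, which is unlikely. Ubiquitin or cross-linking would give much larger jumps, and disulfides disappear in reducing sample buffer. As for alkaline damage, pH 7.8 is far too mild for substantial elimination reactions. None of these readily explains a gradual, stepwise conversion alongside the familiar human shift, and the vector control covers unrelated antibody bands.

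So we would explain it as spontaneous deamidation of zebrafish Bcl-xL, most likely at its loop Asn-Gly sites, with the two slower bands probably representing successively more deamidated forms. Three sites needn't give three new bands, since one may react slowly or some forms may comigrate. That supports conserved susceptibility to deamidation in vitro. If we want to assign bands to particular residues, Asn-to-Ala mutants or peptide mass spectrometry would do it.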